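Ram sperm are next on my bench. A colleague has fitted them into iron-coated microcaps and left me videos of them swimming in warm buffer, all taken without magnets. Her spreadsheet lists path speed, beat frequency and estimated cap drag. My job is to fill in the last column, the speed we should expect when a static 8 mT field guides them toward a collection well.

I cannot simply copy her speeds or calculate from drag, because the flagellum responds to restraint. Capped bull sperm can swim about 1.6 times faster in such fields at unchanged frequency, probably because limiting head yaw alters the waveform. That evidence is narrow, so ram cells need their own factor.

I will film individual swimmers with 8 mT off, on and off, comparing speed, frequency and distance per beat. If any gain reverses and empty caps do not drift, I will multiply her speeds by my measured on/off ratio.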